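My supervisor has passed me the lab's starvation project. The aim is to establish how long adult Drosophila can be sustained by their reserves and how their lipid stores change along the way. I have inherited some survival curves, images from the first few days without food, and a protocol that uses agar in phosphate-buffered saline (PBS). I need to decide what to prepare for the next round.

The medium comes first. Flies can die prematurely on PBS, so those curves may understate how long reserves last. I will pour 2% agar with only the buffer, salts and trace metals of the standard holidic diet. That should extend survival, possibly to ten days at 29°C. Dissecting through day seven should then catch the late fall in oenocyte lipid that short assays miss. Since support is limited, I will compare my strain on PBS and water agar too, and check triglyceride and glycogen in dying flies before concluding that nothing remains.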